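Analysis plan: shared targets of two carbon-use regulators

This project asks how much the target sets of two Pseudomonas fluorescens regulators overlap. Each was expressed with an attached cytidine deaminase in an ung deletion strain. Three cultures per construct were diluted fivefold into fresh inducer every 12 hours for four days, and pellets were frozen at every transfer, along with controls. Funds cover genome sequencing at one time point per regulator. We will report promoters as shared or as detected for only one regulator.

The overlap depends first on which pellets we sequence. The final ones might seem richest because mutations are inherited, but editing can peak near 24 hours and then decline across targets, probably as less damaged cells take over. A shared promoter that slipped below detection in one strain would then look exclusive to the other.

For each regulator, we will Sanger-sequence several strong and weak known targets across the stored series. We will score the most edited base in each promoter and select the time with the highest mean. The two optima will be determined separately, since neither is guaranteed to fall at one day.

Those pellets and matched controls will be sequenced to about 100-fold depth. A variant must occur in all three cultures and be absent from the parent, empty-vector and deaminase-only samples.

Overlap will be the number of promoters edited by both fusions divided by the number edited by either. We will test examples of each class with binding assays, because shared edits can be artefacts and missing edits do not exclude binding.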